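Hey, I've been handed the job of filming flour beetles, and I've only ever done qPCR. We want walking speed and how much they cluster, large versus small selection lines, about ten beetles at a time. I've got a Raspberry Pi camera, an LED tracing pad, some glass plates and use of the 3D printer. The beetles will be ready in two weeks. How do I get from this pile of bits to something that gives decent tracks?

Build a shallow, backlit arena with the camera looking straight down, and get a trial video tracked this week using spare beetles.

- Print a ring about 80 mm across and 3 mm high, and cover it with glass. Put thin white paper underneath, since beetles slip on glass, and replace it between groups because they leave scent.
- Raise the arena a centimetre or two above the pad to limit heating, and cover the rig with a box. Use dim, steady light, checking for flicker bands.
- Mount the camera rigidly so the arena fills the frame and beetles are at least 30 pixels long. Record 1080p at 25 frames per second, lock focus, exposure and white balance, and film a ruler.
- Sieve off the flour, allow ten minutes to settle and record for ten. Keep age, sex, temperature and time of day consistent, alternating lines.
- Track with TRex, or idtracker.ai if identities matter. Check the overlay for both sizes, especially when beetles touch.

Measure speed while moving and nearest-neighbour distance, reporting both in millimetres and body lengths. Beetles hug walls, so compare clustering against positions mixed from different videos of the same line.

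Use week two for a full rehearsal, then aim for ten to fifteen groups per line. Like technical replicates in qPCR, beetles sharing an arena count as one sample.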